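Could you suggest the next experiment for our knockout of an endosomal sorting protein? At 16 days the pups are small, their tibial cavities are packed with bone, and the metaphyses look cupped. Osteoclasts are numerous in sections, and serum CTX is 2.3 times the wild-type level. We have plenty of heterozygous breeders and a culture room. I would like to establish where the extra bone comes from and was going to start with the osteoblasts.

Start with the osteoclasts. Nearly inactive ones can accompany CTX this high, probably through sheer numbers. Normalizing to TRAcP 5b won't settle it, since your sorting defect could reduce TRAP release too.

1. Set a margin for normal function from wild-type variability.
2. Take spleens from about six pups per genotype before three weeks, since knockouts lack usable marrow and may die soon afterward.
3. Plate one million splenocytes per well in mineral-coated 24-well plates. Give 25 ng/ml M-CSF and 50 ng/ml RANKL every other day for seven days. Run longer bone-slice cultures too, assaying medium CTX for collagen digestion.
4. Clear assay wells with 10% bleach. Divide each pup's resorbed area by its multinucleated TRAP-positive count from sister wells.
5. Compute the knockout/wild-type ratio with a confidence interval.

Provided osteoclasts develop, an interval below your margin establishes defective resorption. If it straddles the margin, add pups. If it lies above on bone, the cells are intrinsically competent, and you can test formation with calcein.

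The cupping could mean rickets, so also measure serum calcium, parathyroid hormone and gastric pH.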